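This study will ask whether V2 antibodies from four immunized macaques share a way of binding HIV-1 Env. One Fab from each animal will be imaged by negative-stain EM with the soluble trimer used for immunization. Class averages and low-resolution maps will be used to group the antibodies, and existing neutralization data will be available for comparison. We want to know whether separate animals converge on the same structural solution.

A quick grouping could put every Fab seen only on single protomers into a "trimer-destroying" class, although that appearance can depend on the Env. Some V2 Fabs give only protomer complexes with one Env and intact complexes with another. We will therefore proceed as follows.

1. We will review the neutralization data. Potent tier 1 activity, weak activity against primary strains and improvement on N156 glycan loss describe the macaque lineages known to behave this way. We will not expect the same of canonical apex broadly neutralizing antibodies, which mostly require that glycan.

2. Alongside the immunogen, we will prepare CH505.N156Q SOSIP carrying a chimeric gp41, E64K and A316W.

3. We will test PGT145 binding before affinity purification and size exclusion, because BG505 N156D SOSIP, for example, barely binds it and forms more non-native particles. For a weak binder that recognizes 2G12, we will try 2G12 affinity instead. Every batch must show intact trimers by EM before receiving Fab.

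4. We will incubate 10 µg of trimer with 36 µg of Fab in 100 µL overnight at 22°C, alongside a Fab-free sample. Both will be diluted, fixed in 0.08% glutaraldehyde for 5 minutes, quenched with Tris, concentrated and stained.

5. We will count bare trimers, bound trimers and protomers. Dissociation will be attributed to a Fab only if protomers exceed the matched control, and only for that Env. Binding assays cannot replace this step, since free protomers also bind.

6. We will compare maps of intact complexes with closed and occluded-open models. Success on CH505.N156Q will not be credited to the missing glycan, because strain or stabilization could equally be responsible.

Antibodies will be grouped by footprint and approach on the same intact trimer, and any Fab without such a complex will be left unassigned.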